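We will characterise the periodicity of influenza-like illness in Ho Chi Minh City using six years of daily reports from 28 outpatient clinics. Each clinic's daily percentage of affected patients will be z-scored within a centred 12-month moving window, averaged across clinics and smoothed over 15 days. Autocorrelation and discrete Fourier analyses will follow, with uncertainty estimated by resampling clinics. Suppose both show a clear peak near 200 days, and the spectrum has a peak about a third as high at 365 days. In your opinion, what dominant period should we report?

Report a dominant period of about 200 days, with a weaker annual component and the interval from resampling clinics.

Could the moving window have produced that ranking? An annual cycle averages to zero over 12 months, so subtracting the window's mean leaves it essentially intact. The same step boosts a 200-day cycle by only about 9% in amplitude, or roughly 20% in power, far short of the threefold difference. Dividing by a slowly changing standard deviation rescales both cycles similarly, and 15-day smoothing barely affects either. Six years also covers about eleven repeats of the shorter cycle, and the autocorrelation agrees with the spectrum. The processing therefore does not explain the dominant peak.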